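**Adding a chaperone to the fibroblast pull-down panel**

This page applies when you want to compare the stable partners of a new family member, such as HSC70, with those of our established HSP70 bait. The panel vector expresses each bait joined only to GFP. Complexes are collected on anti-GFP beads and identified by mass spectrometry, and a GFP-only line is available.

Most people would first reuse the existing vector, and that is correct here.

1. Read the plasmid map. Baits fused to wild-type ubiquitin need the K48R substitution, because one paralog can otherwise lose nearly all its partners, probably through degradation. This vector adds no ubiquitin, so that concern does not arise.
2. Insert the new gene without redesigning the fusion, because matching constructs keep the comparison fair.
3. Confirm expression and run replicate pull-downs beside GFP alone as usual, because enrichment over that control separates partners from background.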